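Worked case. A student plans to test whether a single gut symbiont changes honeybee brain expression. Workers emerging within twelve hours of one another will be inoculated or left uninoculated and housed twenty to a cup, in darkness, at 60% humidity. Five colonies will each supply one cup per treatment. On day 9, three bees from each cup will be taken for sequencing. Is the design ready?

Consider what the narrow emergence window controls. It equalizes elapsed time, while each animal's rate of maturation remains its own. Whenever subjects fall into unrecorded classes, a difference between group means may reflect only the numbers drawn from each class.

Suppose that seven of the fifteen inoculated bees, but only two controls, happened to mature early. The symbiont would appear to switch on foraging genes. Reverse the imbalance, and a true effect in that direction could vanish.

The design therefore needs another stage. Age-matched workers in dark cages are already divided into nurse-like and forager-like states by day 8, and state can involve some tenfold more brain genes than microbiota does. Each bee should be classified before brains are selected.

The student should collect surplus bees randomly, weigh bodies and guts, and grade hypopharyngeal glands blind from 1 to 5. Unwashed abdomens are extracted in hexane for ten minutes and analysed by GC–MS. Each hydrocarbon is expressed as a fraction of total hydrocarbon peak area, and profiles are clustered using Euclidean distances and Ward's criterion. Hive nurses and pollen foragers identify the clusters, with weights and glands as corroboration.

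If inoculation changes state frequencies, brains are drawn randomly and results reported with and without adjustment. Otherwise, states are balanced across treatments and included in the expression model.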